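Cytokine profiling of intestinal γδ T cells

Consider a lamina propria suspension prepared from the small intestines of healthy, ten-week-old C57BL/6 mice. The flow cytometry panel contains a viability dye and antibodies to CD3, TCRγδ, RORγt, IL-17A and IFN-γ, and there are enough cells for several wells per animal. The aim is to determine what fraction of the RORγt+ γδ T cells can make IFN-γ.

Prime the cells with mouse IL-23 (40 ng/mL) for 3 hours at 37°C without a transport inhibitor. Then add PMA (50 ng/mL), ionomycin (750 ng/mL) and monensin (GolgiStop, 1 µL/mL) for 3.5 hours before staining. Unprimed cells make almost no IFN-γ in response to PMA and ionomycin. IL-12, the customary IFN-γ inducer, reveals fewer producers than IL-23, chiefly because it elicits fewer cells making both IL-17A and IFN-γ. Evidence for this advantage is limited, so gauge it with a parallel well primed with IL-12 (20 ng/mL).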